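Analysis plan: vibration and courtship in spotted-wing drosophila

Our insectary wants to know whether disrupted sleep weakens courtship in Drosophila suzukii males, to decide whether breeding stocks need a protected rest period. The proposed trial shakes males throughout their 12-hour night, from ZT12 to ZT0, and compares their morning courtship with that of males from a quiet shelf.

We will add a 16-hour treatment, ZT12-ZT4, shaking for 15 seconds each minute. Night-only treatment could falsely reassure us: it largely spares melanogaster courtship, whereas ZT16-ZT4 weakens it and 16 hours cuts it sharply. Evidence is limited even for that species, so we will pilot these windows in suzukii.

Another group will receive identical total shaking during ZT20-ZT4, at 30 seconds each minute. Quiet-shelf males will accompany every test. If the eight-hour group courts far more than the 16-hour group, prolonged sleep loss is a likelier cause than mechanical stress.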